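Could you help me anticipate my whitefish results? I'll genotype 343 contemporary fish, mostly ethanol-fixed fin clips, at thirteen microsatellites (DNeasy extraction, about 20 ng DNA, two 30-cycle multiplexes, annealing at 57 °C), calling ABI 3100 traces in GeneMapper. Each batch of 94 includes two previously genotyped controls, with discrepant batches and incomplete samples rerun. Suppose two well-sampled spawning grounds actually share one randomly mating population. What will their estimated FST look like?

Let's start with what microsatellite typing assumes: reasonably intact DNA and two alleles per locus, inherited normally. Fresh ethanol-fixed fins suit it well. At 20 ng we have thousands of genome copies, so the random dropout that troubles old scales or trace samples should be rare.

Could miscalls or null alleles still create structure? They would have to affect the grounds differently. In one population, both share the same troublesome alleles, so such errors mostly add noise or homozygote excess. A sizing shift between batches could matter if batches coincided with grounds, but that is what your repeated controls detect, and the reruns address both this and failed amplification.

We should also remember that whitefish are salmonids with an ancestrally duplicated genome, so some primers can amplify two loci. However, most of that genome now behaves as diploid, and duplicated markers usually reveal themselves through three or four alleles. Nothing here suggests that problem.

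So we expect FST very close to zero. With roughly 50 to 100 fish per ground, the multilocus Weir–Cockerham estimate should usually lie within roughly ±0.005, with individual loci scattering more widely. Slightly negative values are normal. The confidence interval should generally include zero, and a permutation test should be nonsignificant about 95% of the time.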